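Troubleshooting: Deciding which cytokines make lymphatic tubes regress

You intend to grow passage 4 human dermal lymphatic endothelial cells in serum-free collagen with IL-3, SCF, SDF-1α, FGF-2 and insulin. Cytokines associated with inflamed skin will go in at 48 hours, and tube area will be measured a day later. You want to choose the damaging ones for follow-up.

Likely problem: There will be few tubes to lose. This medium suits blood endothelium, but lymphatic cells mostly form cords that appear to collapse without any challenge.

Fix: Include 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin in the feed given immediately after polymerization. Open, branched networks then develop within two to three days. Renew all factors and drugs when adding the cytokines, and confirm lumens in CD31 confocal cross-sections.

Controls: Leave some gels unstimulated. Give others 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin, which cause regression despite the drugs.

Negative results: With the drugs present, 10 ng/mL IL-1β produces no detectable regression in a day, possibly because receptors are scarce or because the drugs mask it. Before dismissing any cytokine, withdraw the drugs at 48 hours and compare gels with and without that cytokine. This is informative only if the unstimulated tubes survive.

Decision: Grow every gel with all four drugs, follow up cytokines that reduce tube area, and check the rest for masking.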